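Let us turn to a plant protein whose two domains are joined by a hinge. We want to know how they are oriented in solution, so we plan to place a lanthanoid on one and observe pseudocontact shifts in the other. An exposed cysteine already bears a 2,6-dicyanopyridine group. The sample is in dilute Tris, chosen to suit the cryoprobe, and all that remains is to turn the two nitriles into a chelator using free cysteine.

Now, you may remember that cyanopyridines react happily with millimolar aminothiols at neutral pH. That memory will let you down here. Without salt, dilute cysteine may achieve essentially nothing overnight. With salt, it tends to get you halfway, leaving one nitrile unreacted. To finish promptly, you need high salt and concentrated cysteine at once.

So write down two numbers: 300 millimolar sodium chloride and half-molar cysteine. Combine them with 50 micromolar protein, 50 millimolar Tris-HCl and 10 millimolar TCEP, which prevents cystine from precipitating. Set the pH to 7.5 and allow thirty minutes at 25 degrees Celsius.

Why should salt matter? Perhaps it screens electrostatic repulsion, since aminothiols without a charged carboxylate react more readily. That explanation is untested, however, and the effect may be larger or smaller on our plant protein.

We therefore weigh the product. Relative to the untagged protein, an extra 127 daltons means no condensation, 231 means one, and 335 means both. Only when we reach 335 do we give the cryoprobe its low-salt buffer.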